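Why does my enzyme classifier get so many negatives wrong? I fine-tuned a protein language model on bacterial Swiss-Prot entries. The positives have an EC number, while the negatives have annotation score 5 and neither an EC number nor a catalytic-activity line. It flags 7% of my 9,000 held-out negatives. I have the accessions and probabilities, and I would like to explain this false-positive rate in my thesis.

Calling all 7% mistakes would blame the model for any real enzymes it found. Score 5 measures annotation quantity, and perhaps 5–15% of such negatives show catalytic evidence elsewhere. That range is tentative, so check yours.

Hide the predictions and grade all 9,000 using current names, families, Gene Ontology terms and cautions: enzyme (explicit catalytic annotation), likely enzyme (name or family, excluding pseudoenzymes, inhibitors and noncatalytic subunits), nonenzyme (recognized noncatalytic role, no catalytic evidence), or uncertain. Then compare the fractions flagged. Enrichment in the enzyme grades suggests mislabeling. Beside your 7%, report the nonenzyme rate with and without uncertain entries.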